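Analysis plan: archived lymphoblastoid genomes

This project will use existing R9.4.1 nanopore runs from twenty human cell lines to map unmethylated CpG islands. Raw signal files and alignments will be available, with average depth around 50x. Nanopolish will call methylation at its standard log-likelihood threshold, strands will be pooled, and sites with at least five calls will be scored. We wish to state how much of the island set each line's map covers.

A read can cover a CpG without contributing a call that passes the confidence threshold. Nanopolish's filtering can lose about half of all sites, and on R9.4.1 unmethylated sites go missing somewhat more often. Average depth therefore cannot tell us how complete a map is. Disproportionate island dropout is known for R10.4.1 with Remora, but its extent with our pipeline and pooled strands must be counted.

We will apply one threshold throughout the genome and retain pooled totals and passing counts for every site. In each genomic context, we will report sites that began below five calls, sites taken below five by filtering, and survivors. We will flag survivors whose discarded fraction exceeds the genome-wide value. Completeness will be the number of surviving island sites divided by all reference island sites.

If few island sites are lost or flagged, we will release the Nanopolish maps with those counts. Otherwise, since we need not distinguish 5mC from 5hmC, we will accept the computing cost of Rockfish, which keeps every call, and recount completeness after reprocessing.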